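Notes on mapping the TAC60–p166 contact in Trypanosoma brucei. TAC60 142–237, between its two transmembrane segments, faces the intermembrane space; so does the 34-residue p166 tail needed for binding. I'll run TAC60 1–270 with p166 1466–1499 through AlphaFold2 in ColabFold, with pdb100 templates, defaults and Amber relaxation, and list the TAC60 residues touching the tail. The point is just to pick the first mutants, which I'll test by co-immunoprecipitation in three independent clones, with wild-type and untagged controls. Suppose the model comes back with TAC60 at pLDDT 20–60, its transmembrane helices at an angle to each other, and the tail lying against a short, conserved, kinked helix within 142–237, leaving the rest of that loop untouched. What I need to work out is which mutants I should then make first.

The obvious reading is that the short kinked helix is the p166 binding site, so its conserved residues facing the tail should be mutated first. It lies in the right compartment, and its conservation is a reason to suspect a function regardless of the predicted docking.

What could undo that is the quality of the model. A pLDDT of 20–60 is low, so I cannot trust individual side-chain contacts or the exact register, and Amber relaxation only tidies the geometry. The angled transmembrane helices are unsurprising because the prediction contains no membrane, and they say little about a local contact in the loop. These weaknesses would matter if I were presenting the model as a structure. Here it only sets the order of experiments. It picks one small, conserved candidate from a 96-residue loop, and a wrong choice costs one round of mutants that co-immunoprecipitation will show still bind.

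I'll start with single substitutions at roughly four to six of the best-conserved positions on the tail-facing side, letting conservation decide where the model is ambiguous. Large hydrophobic residues can go to alanine, and charged residues opposite a complementary charge in p166 can be reversed. If a conserved proline or glycine sits at the kink, I'll change it to alanine as well. One mutant combining the main contact substitutions will cover the possibility that single changes are too weak, and a poorly conserved, outward-facing position will serve as a comparison expected to retain binding.

Loss of p166 recovery from a mutant that is normally expressed and localized will identify a residue needed for association. If even the combined mutant binds, I'll scan the remaining loop in blocks.

The obvious reading holds for this purpose. The first mutants go in the conserved kinked helix, beginning with its tail-facing residues.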